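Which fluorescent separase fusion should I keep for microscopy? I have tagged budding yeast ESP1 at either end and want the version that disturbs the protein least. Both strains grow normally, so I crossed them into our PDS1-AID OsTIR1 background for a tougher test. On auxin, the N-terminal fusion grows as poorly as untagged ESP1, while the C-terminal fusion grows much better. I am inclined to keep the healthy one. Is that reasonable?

The healthy strain may contain the damaged fusion. A degron can spare a tenth to a fifth of the securin, probably enough to help separase enter the nucleus and become active, but too little to hold it back. Cells then suffer from excess separase activity, and a tag that impairs the enzyme brings relief.

Find out which way your plates respond before choosing.

1. Blot for Pds1 across a synchronous cycle in auxin to see how much survives.
2. Give the degron strain with untagged separase either empty vector or a centromeric plasmid carrying untagged ESP1. This is the comparison that matters most.
3. Spot dilutions at 25°C with and without 500 µM indole-3-acetic acid. Adjust the dose until the vector control is sick but scorable.
4. If the extra gene hurts, better growth indicates a tag that lowers activity, and worse growth indicates one that raises it. If the extra gene helps, that rule does not apply. If nothing changes, you have no calibration.
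5. Put each fusion on the same vector and test it alongside chromosomal ESP1. In cells limited by excess activity, a neutral fusion should do as much harm as the untagged gene, and a weakened fusion should do less.
6. Check timing by adding auxin half an hour before G1 release and filming marked spindle poles every minute. A weakened fusion should make early elongation less frequent.

You want the fusion that behaves most like untagged separase, which so far is the N-terminal one. Repeating the cross with pds1Δ would not tell you how the other differs. Complete loss also removes securin's activating role, and separase changes in either direction can aggravate it.

This reading rests on phosphosite alleles in a single background, so its extension to tags needs your own dosage controls. It also cannot distinguish slower catalysis from reduced abundance or poor localization.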